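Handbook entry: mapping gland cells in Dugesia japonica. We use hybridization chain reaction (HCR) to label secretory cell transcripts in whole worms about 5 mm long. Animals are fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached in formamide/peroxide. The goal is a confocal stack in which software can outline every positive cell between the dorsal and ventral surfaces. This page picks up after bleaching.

1. Soak the worms in DEEP-Clear S1 for 30 minutes at 37°C, although they are already white. This matters most, because it improves both deep labeling and cell brightness. Proteinase K mainly improves penetration and adds nothing to S1.
2. Rinse in SSCT (5× SSC, 0.1% Triton X-100). At 37°C, prehybridize for 30 minutes and hybridize with 10 nM probes for two hours. Longer gains little.
3. Give four 30-minute washes in HCR wash buffer at about 23°C. Expect roughly triple the signal left by 37°C washes.
4. Rinse in SSCT, equilibrate in amplification buffer and amplify overnight at room temperature with 60 nM of each hairpin.
5. Wash for over an hour, post-fix in 4% paraformaldehyde and quench in 0.125 M glycine (ten minutes each), then wash.
6. Mount in ProLong Glass to stop drift. Scale S4 extinguishes the signal.
7. Include no-probe and target-knockdown worms, since cool washes are less stringent.

The evidence is limited to small Schmidtea mediterranea, so first compare single deep planes from S1-treated, digested and untreated Dugesia.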